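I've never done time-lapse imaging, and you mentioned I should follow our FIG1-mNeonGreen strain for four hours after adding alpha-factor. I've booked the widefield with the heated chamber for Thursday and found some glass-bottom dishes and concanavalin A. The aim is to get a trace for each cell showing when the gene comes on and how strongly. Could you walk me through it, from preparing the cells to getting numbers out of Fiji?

Grow cells overnight in filter-sterilized synthetic complete medium (YPD fluoresces), reaching OD600 0.2 to 0.4 on Thursday. Preheat the chamber to 30°C for an hour. Coat the glass with 1 mg/mL concanavalin A for 15 minutes and rinse. Briefly sonicate the cells, settle 200 µL at OD 0.1 for ten minutes, wash gently, and add 1 mL medium.

Use a 60x oil objective with hardware autofocus, imaging five sparse fields in brightfield and GFP or YFP every five minutes. Start at low power and 100 to 200 ms, checking on a pre-induced sample that nothing saturates.

After three baseline frames, gently add 1 mL of warm medium containing twice the final alpha-factor concentration. Aim for 100 nM final for bar1 cells, or 5 to 10 µM for BAR1. Keep the lid on. Try an untreated movie beforehand: doubling every 90 to 120 minutes means your light is gentle enough.

In Fiji, run Correct 3D Drift, then TrackMate with Cellpose (installed separately) on brightfield, so you catch cells before they glow. For thirty cells, hand-drawn outlines adjusted as they shmoo also work. Export mean fluorescence and area, and subtract each frame's background. Call onset the first of three consecutive frames above baseline by three standard deviations, and strength the peak minus baseline. Onset will lag transcription because mNeonGreen needs to mature.

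Pheromone can also raise reporter per cell regardless of promoter. FIG1 induction should far exceed that, but if you want a promoter-specific fold change, divide yours by that of a matched strain with constitutive mNeonGreen, treated and imaged the same way.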